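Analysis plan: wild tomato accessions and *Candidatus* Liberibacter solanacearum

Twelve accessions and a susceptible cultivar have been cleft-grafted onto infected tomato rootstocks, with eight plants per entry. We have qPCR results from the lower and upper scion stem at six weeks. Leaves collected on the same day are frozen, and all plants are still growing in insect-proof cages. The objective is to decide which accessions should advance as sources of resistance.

No accession will be rejected on stem Ct alone. An infected rootstock can probably feed bacteria into scion phloem, and qPCR also counts dead cells, so even a strong signal at the tip need not mean multiplication there.

Every step will include the susceptible cultivar.

1. We will confirm infection in each rootstock.
2. We will test the frozen midribs, then successive young leaves, separately from stems.
3. We will graft apical pieces onto healthy susceptible tomato and test the recipients' leaves repeatedly. Failed grafts will count as missing data.
4. Last, we will cut scions back near the union, leaving a bud, and test the new leaves, because regrowth draws bacteria upward.

Reproducible leaf infection or transmission comparable to controls will mean rejection. Accessions will advance if leaves, regrowth, and recipients stay negative while controls turn positive. Those with positive stems will be reported as "apparently resistant, with bacterial DNA in stems" and monitored.

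This reasoning rests on limited citrus evidence, so our controls will set waiting times and cutoffs. Low-level infection will remain possible.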